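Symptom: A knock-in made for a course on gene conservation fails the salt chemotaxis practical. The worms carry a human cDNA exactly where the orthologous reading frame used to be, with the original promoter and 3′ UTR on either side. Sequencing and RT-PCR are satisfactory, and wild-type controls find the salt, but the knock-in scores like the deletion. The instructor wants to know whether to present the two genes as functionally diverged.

Rebuild the locus as native promoter, GFP::T2A, human coding sequence with stop codon, and unc-54 3′ UTR, leaving the selection cassette downstream. A transcribed cDNA between native flanks can look null even when one copy of the gene could substitute, so divergence is not established. Copy the entire arrangement, because the responsible feature is unknown. Support comes only from PTEN at daf-18, so check your rebuilt strain beside wild type and a matched null on the same day. Avoid this layout if native 3′ UTR regulation is essential.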